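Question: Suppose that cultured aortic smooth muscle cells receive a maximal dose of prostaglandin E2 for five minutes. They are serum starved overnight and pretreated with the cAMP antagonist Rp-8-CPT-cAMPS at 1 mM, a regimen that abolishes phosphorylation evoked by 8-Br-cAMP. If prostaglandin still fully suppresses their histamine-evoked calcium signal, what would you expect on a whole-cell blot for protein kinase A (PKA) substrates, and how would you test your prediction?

Model answer: Poor entry of the antagonist is the obvious worry, but its block of the analog shows that it reaches PKA.

More important is that one measurement is being forecast from another, taken downstream under the strongest stimulus. An outcome that needs little of the available activity can stay at its limit while much of that activity disappears. Worms with badly impaired transmitter release, for instance, can reach normal peaks of muscle calcium, probably because their muscles become more excitable.

Calcium suppression probably needs only a small, saturated pool of PKA, whereas the blot sums many pools and substrates. Predicting unchanged bands would therefore underestimate inhibition. How far they fall cannot be deduced from this argument, but in these cells the loss is known to be partial.

I would expect weaker prostaglandin-evoked bands despite intact suppression, because each readout has its own reserve. I would blot basal and stimulated cells with and without antagonist, including 8-Br-cAMP at a dose giving similar phosphorylation. Inhibition is 1 − (increase over basal with antagonist)/(increase over basal without it). I would also measure calcium suppression across a full prostaglandin series, expecting the curve to move roughly threefold to the right with its maximum unchanged.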